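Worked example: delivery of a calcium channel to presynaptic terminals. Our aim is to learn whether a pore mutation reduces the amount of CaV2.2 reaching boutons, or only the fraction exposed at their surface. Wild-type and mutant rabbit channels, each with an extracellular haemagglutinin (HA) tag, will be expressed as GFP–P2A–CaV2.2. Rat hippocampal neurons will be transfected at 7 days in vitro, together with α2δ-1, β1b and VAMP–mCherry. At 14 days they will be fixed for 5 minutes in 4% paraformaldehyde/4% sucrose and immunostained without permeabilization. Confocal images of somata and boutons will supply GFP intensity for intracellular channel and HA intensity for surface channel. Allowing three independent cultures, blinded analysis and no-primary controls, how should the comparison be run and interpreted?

The comparison needs two measurements at each bouton: total channel and surface channel. HA staining of intact cells can supply the second, so the question is whether GFP supplies the first.

P2A causes the ribosome to skip a peptide bond, releasing GFP as a separate protein. Skipping is usually efficient, and the free GFP spreads through the cytoplasm and axon while the channel enters the endoplasmic reticulum and is trafficked independently. For GFP to track the channel, most of it would have to remain attached, whereas only a minority is likely to do so. Bouton GFP therefore reflects expression and bouton volume. A mutant trapped in the soma and one delivered normally but held inside boutons would both give normal GFP and low HA. A reduced HA/GFP ratio would then suggest a surface exposure defect even if no channel had arrived.

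A smaller concern is that paraformaldehyde can slightly permeabilize membranes, letting antibody reach internal HA. Five minutes of fixation should cause little of this, and an antibody against an intracellular protein can confirm it.

As designed, the experiment can show whether surface channel is reduced, but cannot separate delivery from exposure. The existing constructs can still be used by labelling surface HA to saturation, then permeabilizing and labelling the remaining HA with a second fluorophore. Alternatively, GFP can be fused directly to the channel, in which case it reports total channel, including the surface pool. Signals should be measured within VAMP–mCherry puncta and in somata, with free GFP serving only as an expression marker. Lower total bouton channel with an unchanged surface-to-total ratio indicates reduced delivery or retention, or general instability if somatic channel also falls. Normal total channel with a lower ratio indicates reduced surface exposure, and a fall in both indicates both defects.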